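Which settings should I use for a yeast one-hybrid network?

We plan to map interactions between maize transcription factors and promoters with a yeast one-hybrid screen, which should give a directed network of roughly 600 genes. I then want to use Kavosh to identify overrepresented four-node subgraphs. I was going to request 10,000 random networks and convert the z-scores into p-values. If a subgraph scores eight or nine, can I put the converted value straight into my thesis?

No, give a range from repeated runs. Kavosh shares NetMODE's switching schedule, and under that schedule a subgraph in the E. coli transcription factor network can get converted p-values many orders of magnitude apart from separate runs of 10,000. Correlation between consecutive random networks is the probable cause. How widespread this is remains unsettled, so don't presume that your maize network is either safe or affected.

Here is the procedure.

1. Check whether your output tests count or concentration. Concentration is a subgraph's count divided by the summed counts of all connected four-node subgraphs. Arrange to write out the counts for every random network, since a summary won't let you reconstruct the distributions.

2. Submit the same edge list four times, with 10,000 networks and a new seed each time. Every gene must retain its incoming, outgoing and bidirectional degrees.

3. Plot each candidate's four histograms on common axes, and set the means, standard deviations and significance calls side by side.

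4. Calculate significance for both statistics. They are not interchangeable: for some subgraphs in a bacterial metabolic network, their p-values differ considerably. Which one answers your biological question is a separate judgment.

5. Use the fraction of random networks scoring at least as high as yours as an empirical p-value, with a resolution of about one in 10,000. Converting a z-score of nine assumes a normal tail, whereas null counts can be Poisson, binomial or multimodal. Four matching runs would not justify that conversion.

6. Where the runs differ, start by trying more switches between samples, then compare four new runs. List any subgraph that remains inconsistent as unresolved.

Discuss related hits together, since their counts can be strongly correlated. In the thesis table, give each subgraph its observed count, its observed concentration, and the labeled four-run range of empirical p-values for each.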